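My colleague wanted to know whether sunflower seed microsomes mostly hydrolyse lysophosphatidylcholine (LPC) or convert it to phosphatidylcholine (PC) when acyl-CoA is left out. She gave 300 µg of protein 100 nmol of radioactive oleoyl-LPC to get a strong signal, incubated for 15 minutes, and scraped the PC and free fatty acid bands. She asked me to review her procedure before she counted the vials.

The dose needs changing first, since excess LPC can steer label from PC into fatty acid. At safflower's level, roughly 14 nmol/mg, her tubes would contain only about 4 nmol of native LPC. She should measure her own pool and repeat with a matching addition, using hotter stock for signal. The shift is poorly documented, so a dose series is worthwhile. She should also scrape diacylglycerol, which probably derives from new PC, and credit it to transacylation. Finally, amounts calculated from stock specific activity need multiplying by (added + native)/added.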